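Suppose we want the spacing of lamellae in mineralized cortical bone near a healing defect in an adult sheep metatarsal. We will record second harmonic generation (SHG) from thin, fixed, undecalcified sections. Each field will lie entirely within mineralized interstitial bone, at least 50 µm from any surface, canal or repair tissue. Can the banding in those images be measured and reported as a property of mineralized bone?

Measure the banding directly from SHG and report it as belonging to mineralized bone. The justification follows from how the image forms.

Ordered collagen converts some of the excitation light to light of half the wavelength. The yield depends partly on the collagen's direction relative to the beam and its polarization. As that direction varies across lamellae, the image shows alternating bright and dark bands.

Mineral is not required for this process. An SHG-positive pixel in a bone section could therefore belong to either mineralized matrix or unmineralized collagen. At forming surfaces in healing sheep lamellar bone, the distinction matters: deep osteoid takes the signal some 8 µm past the mineral and, for all its scarcity of fibrils, can be the brighter tissue. A field containing such a surface calls for comparison with a mineral map of that section.

That ambiguity requires unmineralized collagen in the field. These fields lie wholly in mineralized interstitial bone, at least 50 µm from the surfaces, canals and repair tissue where osteoid would be found. Their location has already established what the matrix is, and a mineral map would give it all the same label.

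The ordinary procedure therefore follows.

1. Calibrate the pixel size and choose a polarization that shows the bands clearly without saturating them.
2. Select lamellae cut as nearly edge-on as possible, since oblique cuts widen the apparent spacing.
3. Draw intensity profiles perpendicular to the bands, avoiding lacunae and cracks.
4. Measure the distance L from the first to the last of n successive bright peaks. The repeat spacing is L/(n − 1), with each repeat comprising one bright and one dark band.
5. Average several profiles for each field.

Report that average as the lamellar repeat of mineralized interstitial bone, with no additional mineral imaging.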